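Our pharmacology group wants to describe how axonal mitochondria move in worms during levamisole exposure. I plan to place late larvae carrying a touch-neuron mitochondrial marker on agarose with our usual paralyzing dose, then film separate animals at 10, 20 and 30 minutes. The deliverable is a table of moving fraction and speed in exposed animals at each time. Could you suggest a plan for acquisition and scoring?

Give every larva the same dose and time each recording from its first contact with the drug, because those conditions define each row of your table.

Levamisole misleads when treated animals stand in for untreated ones. At 3 mM, it approximately doubles the moving fraction in posterior touch neurons of fourth-stage C. elegans relative to drug-free membrane restraint. You are asking about movement during exposure, however, so the drug's influence is part of the quantity you want.

1. Match larval stage, pad preparation and temperature across the three times.
2. Film the same axonal region at 10, 20 or 30 minutes with fixed settings.
3. Set one movement threshold. Make sure that jitter stays beneath it and that faint moving mitochondria show up equally well in all groups.
4. Calculate each animal's moving count divided by its total count.
5. Tabulate that fraction separately from anterograde and retrograde speeds, giving the dose, exposure time and mount.

Go ahead with levamisole on agarose as planned.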